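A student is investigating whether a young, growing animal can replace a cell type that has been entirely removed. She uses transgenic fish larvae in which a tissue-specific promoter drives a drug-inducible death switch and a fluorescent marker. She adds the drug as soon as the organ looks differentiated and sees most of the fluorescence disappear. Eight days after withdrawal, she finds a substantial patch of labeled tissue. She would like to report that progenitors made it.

Question 1. Why is her conclusion premature?

An organ can look mature while still proliferating rapidly. Immature cells probably escape by expressing the switch only after withdrawal, and a remnant of a few percent can expand enough to conceal progenitor activity. By day 8, incomplete and complete ablations may be indistinguishable in size.

Question 2. How should she choose when to treat?

She should label untreated larvae with EdU for 48 hours at successive ages and treat after incorporation drops. In zebrafish acinar cells carrying inducible caspase-8, this means 5 µM AP20187 from 7 to 9 days post fertilization. Evidence for other tissues is lacking, so she should pilot both sides of the drop.

Question 3. What would show that it worked?

She should sample 0, 2, 4, 6 and 8 days after withdrawal, following 48 hours of EdU each time. On days 2–4, treated volume divided by age-matched control volume should approach zero, supported by nuclear counts and marker qPCR. Dividing labeled cells should be nearly absent. Proving that later regrowth comes from progenitors still requires permanent lineage tracing.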